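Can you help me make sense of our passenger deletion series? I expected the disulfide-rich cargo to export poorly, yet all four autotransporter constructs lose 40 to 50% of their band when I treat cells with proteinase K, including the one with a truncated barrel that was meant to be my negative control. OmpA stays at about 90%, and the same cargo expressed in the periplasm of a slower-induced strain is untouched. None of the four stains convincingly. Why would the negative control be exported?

It probably isn't exported. Equal losses regardless of barrel, with no convincing staining, suggest a shared artefact.

My best bet is that autotransporter overexpression makes some cells leaky, letting protease reach periplasmic fusion. Your slower-induced strain doesn't share that stress, and OmpA can stay nearly intact while soluble periplasmic proteins are digested, possibly because it is anchored and less accessible. Leakage could explain your entire loss. The fix is gentler expression, such as tenfold less inducer at 25 °C, and gentle washes without EDTA. You can also try digesting on ice for 60 minutes.

The other candidate is digestion after lysis, since proteinase K remains active in SDS. Stop with 2 to 5 mM fresh PMSF, wash, and add preheated sample buffer, or precipitate with TCA.

To separate these, split the truncated-barrel culture into untreated, digested, detergent-lysed and digested, and a sample given protease and inhibitor together. Blot for cargo, OmpA and a soluble periplasmic protein such as SurA. Loss in the immediately stopped sample means a poor quench. Loss of SurA from whole cells, or a substantial propidium iodide-positive population, points to damage. The lysed sample shows whether your markers are digestible at all.

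Once the negative control stays protected, retest the series alongside a passenger known to display. Blot SurA in every sample, since leakage varies by construct. Credit export only where the fusion falls clearly more than SurA, and confirm by staining unpermeabilized cells. If only the known passenger is exposed, try a dsbA mutant or cysteine-free cargo to see whether disulfides are blocking export.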